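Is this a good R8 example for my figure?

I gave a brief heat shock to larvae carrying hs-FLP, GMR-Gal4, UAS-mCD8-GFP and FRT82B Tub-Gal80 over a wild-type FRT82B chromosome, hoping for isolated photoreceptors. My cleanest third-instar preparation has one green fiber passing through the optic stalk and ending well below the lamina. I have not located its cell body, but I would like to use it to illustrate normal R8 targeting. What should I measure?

Hold off on measuring, because that is probably Bolwig's nerve. With GMR-Gal4, this larval visual nerve lights up despite Tub-Gal80. A lone bundle entering the brain is exactly what an animal with no clones should show, and its depth makes it resemble R8.

Follow it backward. If it continues across the disc toward the mouth hooks, leave it out. Call a fiber R8 only if it joins a green, Senseless-positive cell in the disc. Reports of this background are sparse, so look at unshocked siblings of the same genotype for comparison.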